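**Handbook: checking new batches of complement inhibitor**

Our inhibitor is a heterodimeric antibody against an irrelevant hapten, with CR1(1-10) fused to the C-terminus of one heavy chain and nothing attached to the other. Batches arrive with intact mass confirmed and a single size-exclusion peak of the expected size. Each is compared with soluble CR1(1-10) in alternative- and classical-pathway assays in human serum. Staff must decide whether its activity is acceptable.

Antibodies carrying two CR1 units need separate pathway expectations, because their alternative-pathway potency can reach about 6 to 12 times the monomer's, probably through bivalent binding to clustered C3b. This antibody carries one unit, so there is no tethered partner and ordinary domain counting applies.

1. Convert both proteins to molar concentrations using their intact masses. The antibody is much heavier, so equal weights would supply unequal amounts of CR1.
2. Titrate both on the same plate at identical serum dilution, capturing both plateaus. This keeps assay conditions from distorting the comparison.
3. Calculate R = IC50(monomer)/IC50(fusion) for each pathway, and start from an expectation of about one in both. Each molecule supplies one inhibitory unit.
4. Refine the limits using independent runs of verified batches, taking mean log R plus or minus three standard deviations. This allows for assay noise and any effect of attachment.
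5. Accept batches within those limits. An alternative-pathway ratio near one is normal here. If both ratios are low, check concentration and general inactivation, since either would affect both assays.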